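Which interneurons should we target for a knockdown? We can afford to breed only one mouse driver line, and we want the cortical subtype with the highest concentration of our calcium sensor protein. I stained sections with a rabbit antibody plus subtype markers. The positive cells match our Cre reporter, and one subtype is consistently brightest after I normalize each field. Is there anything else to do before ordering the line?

Confirm the ranking with a second antibody, because your purchase depends on it. An antibody can identify the correct cells while underreporting protein in one subtype. That bias would repeat in every mouse and survive normalization. Reporter brightness cannot help, since a separate promoter drives it.

Co-stain sections from several mice with an antibody from another host, ideally against a different epitope. Titrate both, run each alone to check for competition, and swap fluorophores. Using masks from an independent marker, measure background-subtracted means A and B. For clearly positive cells, calculate d = log2(A/median A) − log2(B/median B), with medians from each field. A one-unit gap between subtypes means twofold disagreement.

Now rank the subtypes with each antibody. Order the line if the same subtype leads both rankings by a margin well beyond their disagreement. If the leaders differ, don't average them or trust the brighter stain. Get independent evidence, such as mass spectrometry of sorted cells. How often antibodies disagree like this is not established, so check your own pair.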